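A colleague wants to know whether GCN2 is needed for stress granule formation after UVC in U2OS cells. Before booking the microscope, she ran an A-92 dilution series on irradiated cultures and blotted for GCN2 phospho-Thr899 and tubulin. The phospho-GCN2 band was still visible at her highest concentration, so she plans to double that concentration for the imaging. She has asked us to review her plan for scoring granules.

Most people would also add more drug, but the dose needs rethinking before any granules are scored. A-92 can stop GCN2 from phosphorylating eIF2α while Thr899 stays strong. A few times more drug can itself raise phospho-eIF2α, which promotes granules and would confound her imaging.

She should repeat the series with and without UVC, using her imaging schedule, and measure phospho-Ser51 relative to total eIF2α. The right dose is the lowest that holds irradiated cells near the unstressed vehicle level without lifting unirradiated cells above it. A persistent Thr899 band is no reason to reject that dose.

She can then score granules in vehicle, drug-only, UVC-only and combined cultures. Some UV-induced granules form even after GCN2 depletion, so any that remain do not justify more inhibitor.

Experience with A-92 differs between labs, and her cells may behave differently. She should check that GCN2 knockdown also suppresses the Ser51 rise and gives a granule phenotype like that at her chosen dose.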